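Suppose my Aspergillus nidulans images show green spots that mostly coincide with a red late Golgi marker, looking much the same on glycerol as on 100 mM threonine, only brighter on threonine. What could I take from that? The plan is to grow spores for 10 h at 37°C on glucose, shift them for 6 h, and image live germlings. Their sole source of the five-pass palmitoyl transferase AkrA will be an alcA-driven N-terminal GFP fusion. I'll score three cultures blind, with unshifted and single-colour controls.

You could reasonably conclude that GFP-AkrA resides mainly in the late Golgi of germlings, and that this distribution holds across the expression levels you tested.

The alcA promoter is repressed on glucose, gives modest expression on glycerol and is strongly induced by threonine. Brighter spots on threonine are therefore what you would expect from more protein reaching the same compartment. The unshifted control ties the signal to expression of the fusion, and the single-colour controls exclude bleed-through as the source of the overlap.

Could the tag or excess protein be creating the pattern? If overexpression were saturating sorting, raising expression should change the distribution, with signal spilling into the endoplasmic reticulum, plasma membrane or vacuoles. You would be seeing the same pattern at both levels. The tag is present in both conditions, but a five-pass protein that folds badly is usually held in the endoplasmic reticulum or sent for degradation, giving nuclear rings, a network or vacuolar fluorescence. Discrete spots matching a late Golgi marker fit neither fate, and they are just what one would expect for a relative of the yeast Golgi palmitoyl transferase Akr1. The images do not measure enzyme activity, but your localisation claim does not depend on that.

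Some unmatched spots are normal, because cisternae mature and move between exposures. Report the overlap for each of the three cultures, and use the glycerol images as your main illustration.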